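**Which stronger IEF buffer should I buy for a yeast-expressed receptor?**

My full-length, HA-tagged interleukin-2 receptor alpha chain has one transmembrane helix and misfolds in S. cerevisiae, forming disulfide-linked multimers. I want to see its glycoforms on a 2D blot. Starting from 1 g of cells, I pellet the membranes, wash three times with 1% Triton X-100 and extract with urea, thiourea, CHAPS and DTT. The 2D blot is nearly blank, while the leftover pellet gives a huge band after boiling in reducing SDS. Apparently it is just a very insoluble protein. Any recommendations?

**Accepted answer**

Your buffer may be fine. Drop the Triton washes. They can convert membrane-anchored aggregates that would have dissolved into larger ones needing SDS or guanidine plus reductant. Sticking between exposed transmembrane helices is the likely explanation, though it is unproven.

Keep the old sample for reducing SDS-PAGE and start over:

1. Break the cells in 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF.
2. Remove debris at only 800 × g for 5 minutes, since harder spins can remove aggregates.
3. Pellet membranes for 45 minutes at 16,000 × g and 4°C.
4. Drain, add 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, and mix for an hour at room temperature. CHAPS is fine here, and DTT is indispensable.
5. Repeat that spin at 20°C and focus the supernatant with 0.5% ampholytes.

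Few proteins have been examined this way, so verify yours. Blot matching proportions of supernatant (S) and pellet boiled in reducing SDS (P). Recovery is S/(S + P).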